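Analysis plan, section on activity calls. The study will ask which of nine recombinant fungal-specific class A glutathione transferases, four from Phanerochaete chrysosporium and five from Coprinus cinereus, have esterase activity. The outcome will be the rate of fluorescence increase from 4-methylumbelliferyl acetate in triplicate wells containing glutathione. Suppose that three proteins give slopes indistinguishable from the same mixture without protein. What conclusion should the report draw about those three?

That outcome would not establish inactivity. Enzymes of this group cleave the ester slowly in the absence of glutathione, and at 5 mM the cofactor stimulates some isoforms but renders others undetectable. All nine will therefore be measured at both 0 and 5 mM. For each condition, the net rate will be the initial slope with enzyme minus that of its own enzyme-free blank, as glutathione cleaves the ester too. A clearly positive net rate in either condition will be reported as activity. Only proteins negative in both will be classed as inactive.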